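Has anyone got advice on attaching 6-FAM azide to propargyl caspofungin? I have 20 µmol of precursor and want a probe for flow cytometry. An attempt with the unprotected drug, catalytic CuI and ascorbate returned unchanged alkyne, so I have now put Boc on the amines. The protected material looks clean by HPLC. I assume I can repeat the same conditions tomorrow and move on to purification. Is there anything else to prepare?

Premix your CuI with 2,2′-bipyridine before it meets the peptide. Repeating the old conditions could give zero conversion again, despite the Boc groups. The likely reason is that caspofungin offers copper plenty of other contacts through its hydroxyls and amides, and there is little catalyst to spare.

Put your precursor and 40 µmol of azide in 2.5 mL of DMF under argon. Try 4 µmol each of CuI and bipyridine with 8 µmol of sodium ascorbate, treating those loadings as estimates. Get an LC-MS trace after two hours without heating, then move to 60°C if needed. Look for disappearing alkyne and a FAM-absorbing peak with the 1+ and 2+ ions of the combined mass.

Once that appears, purify by C18 (10–90% acetonitrile/water, 0.1% TFA), strip Boc with concentrated HCl/isopropanol (1:3, two hours, room temperature), and rerun the column.

Support for this fix is modest, and not every lab encounters the failure. Verify it on two small aliquots, omitting bipyridine from one. If both stall, test your reagents on a simple alkyne.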